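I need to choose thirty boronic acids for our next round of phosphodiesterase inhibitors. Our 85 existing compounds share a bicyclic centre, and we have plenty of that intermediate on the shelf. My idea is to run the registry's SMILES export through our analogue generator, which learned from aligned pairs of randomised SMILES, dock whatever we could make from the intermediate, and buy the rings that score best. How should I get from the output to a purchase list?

Your list can only contain rings that the generator proposes on an intact centre, so fix the inputs before ranking anything. Registry strings often begin at a peripheral group. This kind of model seems to preserve beginnings and rewrite endings, so it may keep your old rings while altering the intermediate. Docking cannot recover the missing candidates.

1. Put the centre first in each string, which matters most. Generate many atom orders with RenumberAtoms, write them with canonical=False, and compare the centre's substructure match with _smilesAtomOutputOrder. Choose a string that starts in the centre and finishes it earliest.
2. If possible, force those opening tokens during decoding, leaving the coupling position open and its substituent free.
3. Sample several thousand outputs per compound at temperature 1.2.
4. Pilot this against the unmodified export, because support for it is limited. More outputs should retain the centre, and each input should rediscover more of your other known scaffolds.
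5. Pool the products accessible from your intermediate, dock them, group them by boronic acid, and order thirty varied, well-scoring reagents.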